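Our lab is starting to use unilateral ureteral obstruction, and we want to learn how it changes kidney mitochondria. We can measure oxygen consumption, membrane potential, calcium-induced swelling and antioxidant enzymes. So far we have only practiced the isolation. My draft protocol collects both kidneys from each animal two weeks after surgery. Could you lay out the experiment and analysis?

The most important addition is a group of sham-operated animals. The unobstructed, or contralateral, kidney takes over filtration and shares blood with the injured one, and its mitochondria can be substantially impaired at two weeks. Using it as the baseline hides shared damage. It can also create differences, as when antioxidant enzymes rise on that side alone.

1. Give shams the same operation without ligation, on the same schedule. Process sham, contralateral and obstructed kidneys together, and assay them at equal protein concentration.

2. Calculate obstructed minus sham, contralateral minus sham and obstructed minus contralateral, each with a confidence interval. Pair the last within animals. The first estimates the effect of obstruction, while the last tells you only how the sides differ.

3. Decide beforehand what difference would matter. Call the contralateral kidney normal only when its interval against sham excludes that difference, and repeat this judgment for every endpoint.

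4. Measure respiration with pyruvate plus malate and with succinate plus rotenone. Pyruvate respiration and steady membrane potential can look normal while succinate respiration is impaired.

5. For swelling, report absolute absorbance at 520 nm as well as the fractional calcium response, (initial − final)/initial. Normalized traces conceal low starting values, and mitochondria that are already swollen may barely respond.

6. Include EGTA and cyclosporin A controls to test whether low absorbance reflects permeability transition. Buffers can contain contaminating calcium, and preparation purity also changes scattering. Compare mitochondrial recovery across groups, remembering that equal recovery does not prove health.

The evidence for contralateral impairment is narrow, resting on isolated cortical mitochondria from male mice at 14 days. Your shams will show whether it holds under your conditions. Even if both kidneys change, that alone will not establish equal damage, swelling in the living animal or a mechanism.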